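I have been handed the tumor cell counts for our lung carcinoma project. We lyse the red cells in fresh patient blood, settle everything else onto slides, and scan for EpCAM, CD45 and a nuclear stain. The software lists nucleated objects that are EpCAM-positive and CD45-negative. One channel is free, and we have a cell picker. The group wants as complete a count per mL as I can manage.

Accepting that list could undercount, because some tumor cells carry CD45, possibly from leukocyte vesicles. I will identify white cells with pooled CD3, CD14, CD16, CD19, CD20 and CD56 in the free channel. CD45 will only subdivide the EpCAM-positive, lineage-negative cells, and both subsets count. Tumor cells can also carry CD3, CD14 or CD16, so I will hold lineage-positive, EpCAM-positive objects separately for image review and ideally copy-number profiling before deciding. Purity is not established, so I need healthy-blood background for each subset.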